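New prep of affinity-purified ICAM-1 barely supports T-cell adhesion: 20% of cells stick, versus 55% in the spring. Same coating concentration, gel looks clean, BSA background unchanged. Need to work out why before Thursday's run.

My best bet is that the ICAM-1 was partly inactivated during elution, especially if it sat at extreme pH. Denatured protein still looks clean on a gel. Next I'd suspect poor coating, from detergent carryover or an overestimated concentration, and then poorly activated T cells.

Run one plate today with new and spring protein (or commercial ICAM-1-Fc) at 1, 3, 10 and 30 µg/mL. Compare your usual stimulus with 1 mM manganese in HEPES saline, and include an LFA-1 blocking control. On parallel wells, measure coating by ELISA, ideally with both a polyclonal and a conformation-sensitive domain 1 antibody.

If the new prep coats equally but supports less adhesion, it is damaged. Repurify, eluting straight into neutralising buffer, and remove aggregates by gel filtration. If less is on the plate, recheck the concentration and remove or dilute any detergent. Adhesion that improves with dilution strongly suggests detergent.

If both proteins perform badly and manganese rescues them, replace your stimulus and check the buffer's magnesium. If it doesn't, try another batch of cells.

For Thursday, use the new prep at a higher concentration only if it reaches the reference plateau and the LFA-1 antibody blocks adhesion. Otherwise use spring or commercial material, which is worth ordering today.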